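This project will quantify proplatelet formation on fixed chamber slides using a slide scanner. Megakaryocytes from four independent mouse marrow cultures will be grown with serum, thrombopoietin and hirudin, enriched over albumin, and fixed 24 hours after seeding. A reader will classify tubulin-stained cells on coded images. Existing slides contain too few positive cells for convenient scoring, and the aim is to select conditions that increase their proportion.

The customary first choice would be to seed in growth medium and scan a larger area. That adds cells without improving the proportion, which continued serum exposure tends to depress. Proplatelet formation is largely confined to G1, and serum withdrawal is thought to arrest mature cells in that phase.

Cultures will therefore retain serum for their three to four days of polyploidization. Directly after enrichment, cells will be gently washed and seeded in warm, serum-free DMEM. Hirudin will be omitted, as starved marrow cells do not require it. Because findings vary between laboratories, a paired portion of every culture will receive complete medium, with thrombopoietin matched.

The primary outcome will be 100 × proplatelet-positive megakaryocytes / megakaryocytes scored. We will report the mean paired difference and its confidence interval, treating each culture as one replicate.

Viability and cell totals will be recorded before fixation, and totals again after staining, to detect selective loss of round cells. Tip dimensions will be analyzed separately by medium, since withdrawal yields smaller, more abundant tips.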